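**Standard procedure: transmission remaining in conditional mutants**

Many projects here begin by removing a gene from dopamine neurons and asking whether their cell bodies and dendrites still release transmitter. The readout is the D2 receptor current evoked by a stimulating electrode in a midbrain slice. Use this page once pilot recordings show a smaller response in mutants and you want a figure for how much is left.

Base that figure on currents recorded in UK14,304. The electrode also fires norepinephrine axons, which the deletion spares and whose transmitter reaches the same D2 receptors. They add little to a normal response but may carry half of a mutant one, inflating the untreated ratio.

1. Block AMPA, NMDA, GABA-A and GABA-B receptors to isolate the current. Stimulate once a minute and average three steady peaks (B).
2. Wash in 1 µM UK14,304 for about eight minutes and average three settled peaks (U). This agonist turns down norepinephrine axons through their α2 autoreceptors. Treat controls as well as mutants, because both receive the input.
3. Replace it with the α2 antagonist idazoxan, at 1 µM for eight minutes. The current should climb toward B, which rundown would not allow.
4. Average by mouse, since animals are the independent units, and calculate 100 × mean U(mutant) / mean U(control). Show the ratio of B values too, so that readers see the correction.
5. Label the result UK14,304-resistant D2 transmission, because suppression may be partial and current need not be proportional to release.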